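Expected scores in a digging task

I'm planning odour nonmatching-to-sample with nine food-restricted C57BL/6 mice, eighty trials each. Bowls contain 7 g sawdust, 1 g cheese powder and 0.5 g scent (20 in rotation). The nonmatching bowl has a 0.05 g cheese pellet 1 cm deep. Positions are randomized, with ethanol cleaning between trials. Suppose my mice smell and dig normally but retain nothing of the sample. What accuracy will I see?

A mouse that retains nothing of the sample can beat chance in a two-bowl choice only if something else marks the rewarded bowl. Randomized positions remove side cues, cleaning limits scent marks, and rotating the odours through both roles cancels scent preferences.

Could the mice smell the pellet itself? Both bowls already contain 1 g of cheese powder, so the 0.05 g pellet adds only about 5% more cheese. It also exposes far less surface than the powder and lies under 1 cm of scented sawdust. Such a small increment of the same odour is very unlikely to guide their choice.

Scoring the first dig therefore amounts to tossing a coin. Over eighty trials, most individual mice will score roughly 39–61%, and the mean over all 720 trials should fall within roughly 46–54% (both are 95% ranges). You should see about 50% accuracy, or around 40 correct trials per mouse.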